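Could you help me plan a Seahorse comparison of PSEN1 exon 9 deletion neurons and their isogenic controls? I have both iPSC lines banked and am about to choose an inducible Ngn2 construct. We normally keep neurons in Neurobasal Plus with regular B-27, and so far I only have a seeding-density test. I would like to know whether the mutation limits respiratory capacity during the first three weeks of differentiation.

Make B-27 minus antioxidants your primary condition for both lines, starting on day 5. The regular supplement contains antioxidants that probably relieve the mutant's stress, so a real loss of spare capacity can go unseen.

1. Choose a construct without Bcl-xL, which could also protect the cells. For an earlier answer, use one that co-induces miR-9/9* and miR-124. Give doxycycline for five days.

2. Remove doxycycline and change to Neurobasal Plus containing 2% B-27 minus antioxidants, 1% CultureOne, 1% GlutaMAX, 20 ng/mL each of BDNF and GDNF, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. The ascorbate means some antioxidant remains. Renew the medium every three days.

3. Carry companion wells in complete B-27. The evidence is limited and labs disagree, so use a pilot to check the medium's influence and estimate your effect size.

4. Book assays for days 12 and 20. With the microRNAs, the deficit may be present on day 12. Without them, be prepared to wait until day 20, and do not stop at an early negative.

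5. Run the plate in assay medium with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. You do not need low glucose. Inject 1 µM oligomycin, FCCP titrated around 0.5 µM, and finally 0.5 µM rotenone and antimycin A.

6. Subtract the final rate from the last baseline reading for basal respiration, and from the FCCP reading for maximal respiration. Compare spare capacity as maximal divided by basal.

7. Count nuclei and examine maturation markers to rule out selective death or slower differentiation. Seek supporting evidence from the fraction of CellROX-positive neurons. Should your controls decline, shorten the antioxidant withdrawal by the same amount in both lines.

Write up any deficit as a vulnerability under reduced antioxidant support.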